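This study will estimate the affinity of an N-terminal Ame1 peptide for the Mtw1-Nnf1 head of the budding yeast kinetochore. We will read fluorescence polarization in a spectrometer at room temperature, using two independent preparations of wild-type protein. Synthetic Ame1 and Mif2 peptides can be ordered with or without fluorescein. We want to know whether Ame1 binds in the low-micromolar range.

The natural first choice is to titrate protein into fluorescent Ame1. We will keep that design if the conjugate stays dissolved on centrifugation and gives tight, saturable, displaceable binding. However, a weak tracer remains largely free at modest protein concentrations, and practical experience is that labeling can render a peptide insoluble.

If Ame1 makes a poor tracer, the dye will go on Mif2. The two compete for Mtw1-Nnf1, and substitution is established for this pair.

1. We will obtain the Mif2 tracer's Kd from 0.1 µM tracer and 0 to 4 µM protein with its site exposed.
2. For a Kd near 0.4 µM, we will combine 0.1 µM tracer, 0.4 µM protein and 0 to 40 µM unlabeled Ame1.
3. We will accept the assay only if Ame1 lowers polarization sigmoidally and a nonbinding peptide does not.
4. We will fit a competition model with the tracer's Kd fixed.

Because calorimetry can indicate several-fold weaker binding, we will report the affinity as approximate and indirect. Unlabeled Ame1 will be the positive control in all subsequent runs.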